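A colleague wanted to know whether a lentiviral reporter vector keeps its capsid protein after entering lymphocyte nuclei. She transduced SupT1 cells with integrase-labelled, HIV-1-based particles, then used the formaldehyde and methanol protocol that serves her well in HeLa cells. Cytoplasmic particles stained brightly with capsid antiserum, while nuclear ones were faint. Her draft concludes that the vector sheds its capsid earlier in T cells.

The conclusion does not yet follow. Host CPSF6 covers nuclear capsids and blocks even polyclonal antibodies. In HeLa-derived cells, either methanol or the competitor PF74 overcomes this, but SupT1 and primary CD4+ T cells require the two together. Her bright cytoplasmic particles offer no reassurance, since they were never masked.

She should repeat the experiment with 2 hours of 15 µM PF74 at 37°C, keeping it present while the cells attach. Next come 15 minutes in 4% formaldehyde, a wash, 10 minutes in ice-cold methanol, and her usual washing, blocking and staining. Samples receiving one treatment or neither will show what each contributes. Any further cell type, macrophages included, needs that comparison afresh. She should outline spots by integrase and express their brightness relative to glass-bound virions in an identically stained DMSO control.

I would also ask for the briefest pulse that works, and nuclear spot counts against DMSO, since spot loss under PF74 is disputed. The drug can open capsids, uncover DNA and dislodge complexes from speckles, so claims about integrity, DNA exposure or position need drug-free samples.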